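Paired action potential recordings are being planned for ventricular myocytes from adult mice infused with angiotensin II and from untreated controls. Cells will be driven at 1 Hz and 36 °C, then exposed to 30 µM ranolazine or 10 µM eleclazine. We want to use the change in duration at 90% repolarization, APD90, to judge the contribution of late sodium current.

Voltage falls at a rate equal to net outward current divided by capacitance. Reducing inward current hastens repolarization, while reducing outward current delays it. Approximately, then:

ΔAPD90 = off-target lengthening − shortening from late current block.

Negligible IKr removes just one component of the first term. With ranolazine, unidentified components presumably dominate, because mouse APD90 rises. Greater selectivity shrinks that term, so use eleclazine in both groups and compute 100 × ΔAPD90/baseline. Expect negative values even in controls, implying a basal contribution. Support is limited, so verify both signs against vehicle.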